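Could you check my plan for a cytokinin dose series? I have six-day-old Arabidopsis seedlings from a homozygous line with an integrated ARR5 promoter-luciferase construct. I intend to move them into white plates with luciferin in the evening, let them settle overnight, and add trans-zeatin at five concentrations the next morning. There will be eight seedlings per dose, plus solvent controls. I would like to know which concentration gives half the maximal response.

Your schedule is fine. An overnight wait causes trouble in freshly transfected suspension-culture protoplasts, where the newly delivered plasmid is expressed without hormone and the accumulated luciferase probably hides the induction. Your seedlings inherited an integrated reporter, so there is no buildup following transfection to get ahead of. Run the usual seedling assay.

1. Plate seedlings of similar size in luciferin and leave them overnight as planned. Scatter the doses across the plate.
2. In the morning, record an hour of baseline and confirm that the groups are comparable.
3. Add trans-zeatin or mock, keeping the solvent concentration equal throughout, and read until the response has passed its peak.
4. Integrate every trace over the same interval after treatment. For each dose, calculate both the ratio to the mean mock area and the difference from it.
5. Fit the differences against log concentration to estimate the half-maximal dose.

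If the highest doses have not reached a plateau, extend the range before trusting the fit. Then repeat with an independent sowing, treating at the same time of day.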